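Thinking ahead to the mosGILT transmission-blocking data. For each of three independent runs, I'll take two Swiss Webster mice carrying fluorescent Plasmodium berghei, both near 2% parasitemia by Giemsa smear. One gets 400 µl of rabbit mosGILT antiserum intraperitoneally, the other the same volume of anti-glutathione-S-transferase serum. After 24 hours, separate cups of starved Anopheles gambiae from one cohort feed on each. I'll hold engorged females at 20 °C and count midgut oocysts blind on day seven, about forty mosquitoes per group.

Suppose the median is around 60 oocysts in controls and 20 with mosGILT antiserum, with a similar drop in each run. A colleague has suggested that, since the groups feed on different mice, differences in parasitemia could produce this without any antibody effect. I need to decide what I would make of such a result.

I need to ask whether mouse differences could repeatedly produce a threefold drop. Smears reading 2% might conceal roughly 1.5% versus 2.5%, under twofold. A blood meal of one or two microlitres carries roughly thousands of gametocytes, and oocyst yield tends to rise proportionally or less with that input, so this mismatch falls short.

Parasitemia can grow severalfold in 24 hours, though, and gametocyte fitness varies independently of it. That could explain one pair, and my real replication is three pairs of mice. But chance would favour the control all three times only about one time in eight, and a similar threefold gap each time is considerably less likely.

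Would there be enough antibody? Roughly 4 mg of IgG entering a mouse with about 2 ml of blood should give around a microgram per meal. Absorption takes hours and clearance takes days, so the timing works, and the control matches the rabbit serum load.

I would read this as a real, partial effect of the mosGILT antiserum, reducing oocyst burden by about two thirds, with parasitemia an unlikely explanation. I would randomize the mice, record gametocytemia and exflagellation at feeding, and report infection prevalence too, since mosquitoes with 20 oocysts can still transmit.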